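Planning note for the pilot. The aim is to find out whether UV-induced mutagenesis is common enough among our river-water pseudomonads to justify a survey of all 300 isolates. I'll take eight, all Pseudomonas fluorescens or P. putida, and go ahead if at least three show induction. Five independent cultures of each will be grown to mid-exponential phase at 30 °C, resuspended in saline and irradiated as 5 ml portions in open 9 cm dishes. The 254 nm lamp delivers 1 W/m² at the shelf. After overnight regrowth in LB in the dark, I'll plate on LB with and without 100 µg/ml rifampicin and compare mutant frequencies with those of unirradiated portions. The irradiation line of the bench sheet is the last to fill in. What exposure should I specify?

At 1 W/m², each second delivers 1 J/m², so the conversion is easy. The harder part is choosing a dose that induces mutagenesis while leaving enough survivors to show it. Around 10% survival is a sensible target. For these species I'd expect that at a few tens of J/m² or less, but that is only a typical range, and an exposure of minutes would risk nearly sterilising the dishes.

Will the cells receive what the shelf does? The dishes are open, so no plastic blocks the beam. Saline barely absorbs at 254 nm, and resuspension removes most of the broth and secreted pigment that would. Five millilitres over about 64 cm² is only 0.8 mm deep, which limits shading by other cells. Saline also stalls growth, but the controls share that, and the LB regrowth allows mutations to be fixed and expressed. Darkness prevents photoreactivation. Rifampicin selects pre-existing mutants too, but five independent cultures with paired controls should expose a jackpot.

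What I can't dismiss is variation among the isolates. Wild pseudomonads can differ widely in UV tolerance, and the error-prone polymerases I'm looking for can themselves improve survival. One dose could barely stress a tolerant isolate while leaving a sensitive one with too few survivors. Assuming 10⁸ cells per ml, 10% survival leaves 5 × 10⁷ cells per dish, enough for an illustrative induced frequency of one per million to give 50 mutants. At 0.01% survival I would usually get none. With a threshold of three in eight, a couple of false negatives could cancel a worthwhile survey, whereas finding the right doses takes only a day or two.

I'll first spot-plate dilutions of each isolate after 0, 5, 10, 20, 40 and 80 seconds under the pilot conditions. The sheet will read, "Irradiate for this isolate's measured time to about 10% survival." I'm confident in that rule, while my expectation of roughly 20 seconds (20 J/m²) remains an estimate.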